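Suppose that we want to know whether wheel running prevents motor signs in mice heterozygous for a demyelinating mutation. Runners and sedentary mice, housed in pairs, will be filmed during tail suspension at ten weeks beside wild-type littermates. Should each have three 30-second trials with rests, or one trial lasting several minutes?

The short trials take their time limit from severe cases and apply it to mild ones. Any response still on its way is then recorded as absent. Similarly, the clear zone around an antibiotic disk can look empty overnight, yet contain slow colonies a day later.

The response awaited here is hindlimb closure. Sedentary heterozygotes will probably pass every short trial, leaving running with nothing to prevent, and any benefit will be lost.

Choose the long trial. Mildly neuropathic mice can stay spread for a minute or two and then gradually close, whereas most wild types stay spread for six. Fatigue may be responsible, so rested trials cannot be assumed equivalent. With ethical approval, film six continuous minutes, stopping for distress. Measure the angle between the hindlimbs, blind to group, at 1–2 and 4–5 minutes, and judge running by the later angle.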